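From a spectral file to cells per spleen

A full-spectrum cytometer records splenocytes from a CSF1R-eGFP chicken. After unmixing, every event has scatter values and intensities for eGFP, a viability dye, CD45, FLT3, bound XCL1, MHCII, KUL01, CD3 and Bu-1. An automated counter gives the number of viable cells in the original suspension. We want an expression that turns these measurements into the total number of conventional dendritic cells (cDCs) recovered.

Green fluorescence reports the activity of a transgene, which does not always match the CSF1R protein on the cell. Splenic cDCs with equal surface CSF1R can therefore be green or nearly dark, whichever instrument measures them.

Let N be the true cDC number and q the fraction with low or absent eGFP. Requiring eGFP yields N × (1 − q). With q near 0.2, about four fifths remain. Requiring bright eGFP leaves fewer, as green cDCs are dimmer than FLT3-negative macrophages.

Dividing by 0.8 would work only if q were constant. It is known only roughly, for young birds of one line. We therefore need a selection that does not depend on q, and we build it as follows.

1. Events include debris and aggregates, so take a broad leukocyte scatter region and then singlets.
2. Dead cells bind XCL1 without expressing XCR1, so retain dye-negative events. Call their number L.
3. cDCs are leukocytes, so retain CD45-positive events.
4. Green and dark cDCs share high FLT3 and XCR1, so gate that cluster from everything left. Call its event count D. A fluorescence-minus-one sample fixes the XCR1 boundary. The bright cluster's lower edge fixes the FLT3 boundary, since macrophage-like and other cells stain more weakly.

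If the same suspension contained V viable cells, then

N = (D ÷ L) × V.

Only now does eGFP enter. A non-transgenic bird sets its cutoff, and the dark share of D gives this bird's q.

The reasoning implies several checks. A q of zero suggests an upstream eGFP gate or threshold. Almost all FLT3-high events should bind XCL1. Both fractions should lack KUL01, CD3 and Bu-1 and be MHCII-high, although macrophage-like cells can share that last property.

N excludes any dendritic types with lower FLT3, and the premises need retesting in other organs or during infection.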